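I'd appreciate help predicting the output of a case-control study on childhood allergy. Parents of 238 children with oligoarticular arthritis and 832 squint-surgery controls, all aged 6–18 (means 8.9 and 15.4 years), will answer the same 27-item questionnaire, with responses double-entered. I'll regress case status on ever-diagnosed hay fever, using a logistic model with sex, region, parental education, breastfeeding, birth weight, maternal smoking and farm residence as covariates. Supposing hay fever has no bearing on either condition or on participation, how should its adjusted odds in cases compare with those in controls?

Imagine that your questionnaires come back complete, the two data entries agree, and the model still finds an association that isn't real. The cause would have to be a difference between the groups that affects the answer and is missing from the model. Your cases average 8.9 years and your controls 15.4, and age is not among your covariates.

That matters because an ever-diagnosed condition can only accumulate, and hay fever often first appears during the school years and adolescence. Your controls have had six and a half more years in which to develop it and be diagnosed. Sharing an eligibility range of 6–18 does not make the groups comparable, and none of your seven covariates stands in for age. Parents of older children may forget some early diagnoses, but hay fever tends to recur each year, so forgetting is unlikely to cancel the difference.

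As a rough illustration, if 10% of children have been diagnosed by nine and 18% by fifteen, the odds are 0.11 and 0.22, giving an odds ratio of about 0.5. With your numbers, that is around 24 affected cases and 150 affected controls, with a 95% interval of roughly 0.3 to 0.8. The bias would be negligible only if cumulative prevalence were nearly flat across these ages, which is implausible.

You should therefore expect lower adjusted odds of hay fever in cases, with an odds ratio of roughly 0.4 to 0.7 that may well be statistically significant and look like protection. Add age at questionnaire as a flexible term, or match or stratify on narrow age bands. Check the overlap too, because you probably have few young controls and may need to recruit more. Once age is properly handled, the odds ratio should return to about 1, with a wider interval.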